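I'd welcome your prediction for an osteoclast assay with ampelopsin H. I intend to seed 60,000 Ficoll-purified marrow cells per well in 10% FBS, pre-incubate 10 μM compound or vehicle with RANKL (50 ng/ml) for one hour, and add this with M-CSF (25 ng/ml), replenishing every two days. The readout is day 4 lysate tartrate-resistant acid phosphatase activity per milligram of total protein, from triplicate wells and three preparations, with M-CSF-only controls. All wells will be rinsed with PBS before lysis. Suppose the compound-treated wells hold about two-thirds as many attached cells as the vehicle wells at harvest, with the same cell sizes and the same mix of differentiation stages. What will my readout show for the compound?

The readout is a ratio: tartrate-resistant acid phosphatase (TRAP) activity divided by the protein in the same lysate. It responds to how rich in enzyme the attached cells are on average, rather than to how many remain.

Killing of precursors might seem able to mimic inhibited differentiation, and it would indeed lower activity per well. However, with cell sizes and stages unchanged, activity and protein both fall to about two-thirds, so the loss cancels. Toxicity would lower the ratio only by changing the population or its enzyme content, and the stated mix argues against that.

Residual serum protein could pad the denominator and make sparser wells look inhibited. Even a carryover equal to a tenth of vehicle cell protein would lower the ratio by only roughly 5%, and the PBS rinse should keep it small while also removing dead cells and free compound.

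The compound should therefore read about the same as vehicle, near 100% in TRAP activity per milligram, with both above the M-CSF-only controls. This is the pattern expected with no specific effect on differentiation. The one-third deficit in cells, whether from reduced survival, proliferation or attachment, will appear only in cell counts, total protein or activity per well, so those should be reported alongside.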